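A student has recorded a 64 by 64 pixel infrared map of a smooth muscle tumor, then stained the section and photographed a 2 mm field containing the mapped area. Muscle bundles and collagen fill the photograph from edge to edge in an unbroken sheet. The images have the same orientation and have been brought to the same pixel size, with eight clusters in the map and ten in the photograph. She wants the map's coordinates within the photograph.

Each spot's composition produces both a spectral label i and a color label j. At the correct offset, the labels share a cause, so one predicts the other.

Count label pairs at each offset to obtain joint frequencies p(i,j), with marginals p(i) and p(j). Unrelated labels would give p(i)p(j). Averaging the log ratio of observed to expected frequencies gives mutual information:

MI = Σ p(i,j)·log[p(i,j)/(p(i)p(j))].

This sum rewards any predictable pairing. On a whole slide, that includes a tissue cluster lying on glass, so windows along the section's edge can beat the true position. Such searches need restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b). Here m and b are the fractions of pixels that are background in exactly one image and in both, α is about 0.25, and the last term is zero when b = 0.

This photograph, however, is unbroken tissue, and the mapped area lies inside it. Thus m = b = 0 at every offset, and both added terms vanish. She should maximize ordinary MI and confirm that the collagen bands line up in an overlay.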